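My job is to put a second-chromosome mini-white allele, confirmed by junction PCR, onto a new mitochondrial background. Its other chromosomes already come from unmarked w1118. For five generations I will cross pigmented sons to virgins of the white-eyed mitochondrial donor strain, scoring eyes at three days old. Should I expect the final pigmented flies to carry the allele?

The obvious worry is carrying over the old mitochondria, but every mother comes from the donor strain. What makes me pause is following one particular insertion by a marker that any insertion could supply. If a hidden copy separates from the intended one, selection can follow the wrong copy. That happens when jeb[k05644] is backcrossed through females: the correct orange insertion parts from a red one, both are homozygous lethal, and each shade needs isolating and genotyping.

That separation requires crossing over, however, and my chromosome passes only through males, which ordinarily have none. Whatever is on it stays on it, and the other chromosomes bring no marker.

I therefore expect about half of each generation to be pigmented, with the allele in those flies. I will pick pigmented sons as planned, without splitting lines by shade or genotyping founders.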